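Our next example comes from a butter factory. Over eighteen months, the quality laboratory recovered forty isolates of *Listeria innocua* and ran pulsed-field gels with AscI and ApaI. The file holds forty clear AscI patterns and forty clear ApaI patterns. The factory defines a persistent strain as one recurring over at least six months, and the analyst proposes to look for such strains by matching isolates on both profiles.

Is that sound? Demanding two profiles causes trouble when a whole *L. innocua* clone gives no usable ApaI pattern, because a resident can then drop out of the analysis. Here, however, all forty isolates have both patterns, so the requirement excludes nobody. The analyst should go ahead. Give each distinct combination of patterns a pulsotype name, find its first and last isolation dates, and list those spanning six months or more. As always, recurrence can reflect repeated introduction as well as survival inside the factory.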